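To measure a drug in the rat retina, one must peel the retina cleanly from the pigmented layer behind it. Brief formalin fixation makes this easier, at the apparent risk of leaching the drug. In pigmented eyes most of it stays, for unknown reasons, though recovery needs checking for each drug and strain.

To sequence rare bacteria in milk, one first breaks the host cells and digests their DNA. Storage in ethanol would seem to expose bacterial DNA to the same fate, but enough can escape to be detected. This too is unexplained. What the cases share is that damage to a specimen is a poor guide to what can still be measured in it.

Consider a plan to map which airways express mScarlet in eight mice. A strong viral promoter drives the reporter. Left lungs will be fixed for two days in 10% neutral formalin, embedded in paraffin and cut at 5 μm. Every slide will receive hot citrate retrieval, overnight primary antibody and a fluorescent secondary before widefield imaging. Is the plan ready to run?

It replaces a signal before anyone has established that the signal is missing. Like the drug in the eye and the DNA in the milk, the reporter's fluorescence may come through its treatment, probably because a heavily loaded cell can lose much and still stand out. The plan would spend two days on a map that might take an hour. Hot retrieval may also extinguish the remainder, so nobody would notice the missed opportunity.

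Add a first look. Strongly expressed mScarlet can be seen directly in lung processed this way. Melt the wax at about 60°C, give two 3-minute xylene changes, and pass through 95% ethanol, 75% ethanol and water for 3 minutes each. Mount in aqueous antifade with DAPI. Expose just below saturation, and use those settings on reporter-negative lung.

Survival is inconsistent between laboratories, so compare a known positive with its immunostained neighbour. Keep the antibody protocol for adjacent sections if the direct image is faint, blank or misses many cells.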